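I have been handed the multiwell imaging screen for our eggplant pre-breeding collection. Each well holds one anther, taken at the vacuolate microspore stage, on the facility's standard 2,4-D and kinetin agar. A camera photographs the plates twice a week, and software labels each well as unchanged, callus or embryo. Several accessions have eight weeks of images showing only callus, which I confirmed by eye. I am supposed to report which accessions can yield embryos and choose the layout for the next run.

I notice that every well contains the same medium. These images can therefore only tell me which accessions make embryos on that recipe. Induction medium can switch properly staged anthers between callus and embryo formation, and neither extra wells nor better image classification would reveal that. For now I will label those accessions "callus only on standard medium".

My next layout needs medium as a factor. Each accession gets three replicates of 15 anthers on the standard recipe, and as many on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, with no auxin. I will split each bud's anthers between the two. Both get eight dark days at 35 °C, followed by 25 °C under 16 hours of diffuse light.

I want images from the first week, since direct embryos can be well formed within a month. I will keep embryo and callus counts apart, disregard growth at the filament, and section some globular structures to check the labels.

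The alternative has support from just one family, and I cannot assume it suits this collection or these small wells. I will see both sets of results before writing off any accession.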